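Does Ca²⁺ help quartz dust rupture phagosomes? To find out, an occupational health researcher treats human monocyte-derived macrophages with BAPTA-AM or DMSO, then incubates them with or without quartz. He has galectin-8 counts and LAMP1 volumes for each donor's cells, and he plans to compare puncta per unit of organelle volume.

**1. The chelator buffers Ca²⁺ that galectin-8 recruitment may need. Why does that matter?**

Puncta can vanish while rupture continues, and dividing by volume cannot restore them.

**2. How should he compare damage?**

He should co-stain galectin-3, which is still recruited under chelation, count its compartments independently, subtract quartz-free means and compare treatments within donors. Galectin-8 becomes a separately reported response.

**3. What remains uncertain?**

Galectin-3 can miss small lesions, which need a dextran release assay. The dependence is unproven for quartz, so he should check whether chelation leaves galectin-3-positive compartments without galectin-8.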